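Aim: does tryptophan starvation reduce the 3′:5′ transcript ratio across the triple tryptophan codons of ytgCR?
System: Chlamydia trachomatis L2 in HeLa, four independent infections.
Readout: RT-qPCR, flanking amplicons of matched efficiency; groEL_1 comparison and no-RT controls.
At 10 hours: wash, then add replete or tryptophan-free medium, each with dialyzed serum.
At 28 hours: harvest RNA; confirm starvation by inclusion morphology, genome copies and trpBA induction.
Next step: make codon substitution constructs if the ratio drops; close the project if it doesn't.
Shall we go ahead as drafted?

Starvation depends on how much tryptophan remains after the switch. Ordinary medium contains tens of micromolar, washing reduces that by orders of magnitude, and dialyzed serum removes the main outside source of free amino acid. The host cells remain a source, though, because they keep degrading their own proteins. Would our checks distinguish a partial shortage from one deep enough to stall ribosomes at these codons? Morphology and genome copies report impaired growth, and trpBA reports relief of repression. None measures stalling, so an unchanged ratio might only mean that the treatment was too mild.

Reasoning takes us as far as that doubt. The rest comes from limited experimental evidence: medium withdrawal can give convincing starvation markers with no drop across ytgCR, while interferon-gamma or the tRNA-charging inhibitor indolmycin can produce one. A harsher arm alongside ours would reveal this.

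We should not go ahead as drafted. Add indolmycin in tryptophan-free medium to all four infections, using the empirical conditions of 120 µM from 8 to 28 hours, and match the timing and vehicle in the existing arms. Also measure ytgD:ytgA, which is found to fall under this treatment, as a positive control. Close the project only if that control responds and the ytgCR ratio still holds steady with indolmycin.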